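A microscopist would naturally assume that QUMA-1, a dye selective for four-stranded RNA in human cells, reports the same thing in malaria parasites. In fixed parasites, though, much of the signal comes from DNA, as enzyme digestion reveals.

Microbiologists meet a similar surprise when they give mice Staphylococcus aureus. Resident strains can share the newcomer's seven-gene fingerprint and be counted as successful colonisers. In each case, a trusted identifier covers more than its users checked.

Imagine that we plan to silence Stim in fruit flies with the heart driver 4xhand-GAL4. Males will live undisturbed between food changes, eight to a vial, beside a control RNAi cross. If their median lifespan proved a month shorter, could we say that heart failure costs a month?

That claim trusts one genetic address to reach one organ, and any other recipient's troubles would be added to the bill. Our version of the parasite DNA or resident bacteria is probably the wing hearts, little pumps that also express hand. The knockdown leaves wings blistered or torn, which probably strands flies in their food. Expect that month to overstate the cardiac cost about 2.5-fold.

As with digestion, we can remove the unwanted contribution and see what remains. Snip both wings from every knockdown and control fly on the day it emerges, handling all alike, and compare their lifespans. Then repeat with tinC-GAL4, a heart driver that spares the wings, which should give a similar, smaller gap.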